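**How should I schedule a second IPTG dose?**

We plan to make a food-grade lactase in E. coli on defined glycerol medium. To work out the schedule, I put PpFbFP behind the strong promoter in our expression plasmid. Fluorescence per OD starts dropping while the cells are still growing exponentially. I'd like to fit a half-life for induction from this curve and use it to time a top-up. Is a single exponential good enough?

**Best answer**

Hold off on the fit, because induction may not be fading at all. PpFbFP made at high levels in minimal medium can show a falling ratio under a constant promoter, especially on glycerol. The reporter is partly degraded and may also run short of flavin, though the latter is still a hypothesis. Your half-life could describe something your lactase never experiences.

Put iLOV and YFP separately into that same plasmid and strain. Grow both with good aeration in your production medium at several IPTG concentrations. Subtract the fluorescence/OD of a nonexpressing culture, then plot the log of the corrected ratio against time, using only the period when ln(OD) is straight.

If YFP is level, the old curve gives you no reason for a second dose. Use iLOV for further flavin-based work provided it tracks YFP. If YFP also declines, falling expression becomes credible, and you can test whether a top-up helps.

This behavior is documented only for limited conditions and short time windows, so confirm your final schedule by assaying lactase directly.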